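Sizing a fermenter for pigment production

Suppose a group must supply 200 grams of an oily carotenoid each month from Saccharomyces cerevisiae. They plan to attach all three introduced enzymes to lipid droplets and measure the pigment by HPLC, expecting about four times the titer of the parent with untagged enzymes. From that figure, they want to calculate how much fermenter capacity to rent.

Anchor only the last enzyme first, and measure that strain before renting anything. Anchoring several enzymes can give less than half the yield of the best single fusion, probably because they compete for droplet surface. A fourfold gain over the parent would hide that loss, and the group could pay for twice the capacity it needs.

The penalty is known for prodeoxyviolacein in yeast with enlarged droplets. Results differ between laboratories, so the carotenoid pathway needs its own check.

The last enzyme is the starting choice because its substrate is usually the most hydrophobic. Face it into the droplet and leave the others cytosolic. Then try anchoring each of the others alone. Grow the parent, the best single fusion and the triple fusion together in triplicate, with matched promoters and gene copy numbers.

Estimate working volume as monthly demand divided by the product of titer, recovery fraction and batches per month. Base the rental on the best single fusion unless the triple fusion beats it.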